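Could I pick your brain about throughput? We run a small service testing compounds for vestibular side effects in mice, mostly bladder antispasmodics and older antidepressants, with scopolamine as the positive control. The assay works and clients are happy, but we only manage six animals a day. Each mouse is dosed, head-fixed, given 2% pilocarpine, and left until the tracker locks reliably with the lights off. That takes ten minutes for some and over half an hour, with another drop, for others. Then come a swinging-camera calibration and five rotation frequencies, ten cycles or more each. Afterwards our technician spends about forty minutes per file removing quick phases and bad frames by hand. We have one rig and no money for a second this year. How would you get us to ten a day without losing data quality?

I'd automate the cleaning and move the pupil wait off the rig. Start with velocity-threshold removal of quick phases, padded by about 20 ms before and 80 ms after, reject frames with poor pupil fits, and fit sinusoids to what remains. Check it against twenty hand-cleaned files, including scopolamine ones. Reviewing only flagged cycles should take about five minutes per file.

Your slow mice are probably the drugged ones. Scopolamine, most bladder antispasmodics and tricyclics block the muscarinic receptors that pilocarpine acts on. Sort your waiting times by treatment to check, because those animals may also be getting tested later after dosing than controls.

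If so, stronger pilocarpine or physostigmine faces the same block and, if absorbed, can mask the effect you're measuring. Weaken the dilator too, with brimonidine 0.2%/timolol 0.5% drops (Combigan), since brimonidine reduces noradrenaline release. Pilot 1 to 2 μL in the home cage at dosing, then pilocarpine five minutes later, recording 15 minutes after that. It may not carry over from scopolamine to your other compounds, so check each. Brimonidine can sedate and lower gain, so compare with pilocarpine alone in vehicle mice. Use one regimen in all groups and confirm that scopolamine still gives its usual result. For compounds that defeat the drops, track a small marker on the anaesthetised cornea, validated against pupil tracking.

Record at a fixed time after the dose. Stagger mice about 40 minutes apart, preparing one while another runs, so ten fit into seven hours. Keep the calibration and all five frequencies.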